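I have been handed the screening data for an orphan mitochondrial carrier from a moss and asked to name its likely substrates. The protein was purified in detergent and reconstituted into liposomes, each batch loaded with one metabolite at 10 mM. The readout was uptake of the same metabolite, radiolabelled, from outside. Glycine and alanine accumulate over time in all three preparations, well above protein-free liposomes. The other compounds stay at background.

This pair would worry me in a melting assay. At 10 mM, both can nonspecifically add roughly 0.5–1°C to a carrier's melting temperature in detergent, and I would need carriers with unrelated substrates for comparison. Here, though, the measurement is label entering vesicles. Extra thermal stability does not explain that, and the protein-free liposomes account for background leakage. I therefore need no thermal comparison panel. I will subtract the background, calculate initial rates with uncertainty across preparations, and report glycine and alanine as transported substrates under these conditions.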